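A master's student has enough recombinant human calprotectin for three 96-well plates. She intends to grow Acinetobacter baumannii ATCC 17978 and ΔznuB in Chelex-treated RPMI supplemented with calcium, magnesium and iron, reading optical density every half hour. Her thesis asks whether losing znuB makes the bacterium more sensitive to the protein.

**1. What is the usual design, and why does it fail?**

The usual design leaves out both manganese and zinc, since calprotectin withholds both. In this medium, however, both strains then grow poorly even without calprotectin, and the mutant's greater sensitivity does not show. She could wrongly decide that znuB makes no difference.

**2. What should go into her main series?**

Every well should contain a final 25 µM manganese and no added zinc, with calprotectin ranging from 0 to 400 µg/mL. Under these conditions ΔznuB is more sensitive than wildtype, although the reason manganese reveals this remains unsettled. After viewing the raw curves, she should divide growth at 10–12 hours by that of the same strain in the same medium without calprotectin.

**3. How does she know that it works in her hands?**

Labs do not all get the same result, so at 0 and 100 µg/mL she should include neither metal, manganese alone, 25 µM zinc alone, and both. If manganese creates a gap that zinc removes, without reducing the mutant's calprotectin-free growth, she should report the manganese series as her main result.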